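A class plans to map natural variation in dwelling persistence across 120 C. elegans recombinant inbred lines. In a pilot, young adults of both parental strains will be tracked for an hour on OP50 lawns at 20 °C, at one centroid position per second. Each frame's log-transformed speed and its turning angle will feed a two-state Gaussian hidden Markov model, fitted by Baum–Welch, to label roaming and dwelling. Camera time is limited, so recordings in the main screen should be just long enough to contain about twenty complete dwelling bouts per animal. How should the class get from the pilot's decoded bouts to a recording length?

The arithmetic is simple once the bouts can be trusted. Each dwelling bout comes with an intervening roaming bout, so twenty require about twenty times the sum of the two mean durations, plus an allowance for incomplete bouts at the ends. Illustrative means of six minutes dwelling and two roaming would give 160 minutes before that allowance.

The difficulty is whether a decoded bout is a behavioural bout. The model treats frames as independent given the state, yet a worm's movements are correlated over seconds. Dwelling animals make brief runs and reversals, and roaming animals pause. At low speed, centroid jitter also dominates the turning angle, and the logarithm magnifies differences between nearly stationary frames. Baum–Welch may therefore fit moving versus paused, with rapid switching, instead of states lasting minutes. Fitted transition probabilities offer little protection, because they are learned from those same fluctuations.

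This matters much more for bout length than for total time spent dwelling. Five spurious two-second interruptions mislabel under three percent of a six-minute bout but cut its apparent duration sixfold. The screen would then be far too short, and might map pausing instead of persistence. Agreement between decoded durations and the transition matrix would not expose the error, since both come from one fit.

The class should therefore average speed and absolute turning over windows of roughly ten seconds, refit, and check the resulting boundaries against hand-scored tracks from both parents. Mean durations should then be estimated with unfinished bouts treated as censored, since discarding them favours short bouts. If an hour holds only a few cycles, the pilot itself must run longer. The common recording length is about twenty-one validated cycles of the slower-cycling parent, accepting that some recombinant lines will yield fewer.

Scaling directly from the one-second decoding carries a substantial risk of recordings several times too short, so camera time should be allocated only after the bouts have been validated.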